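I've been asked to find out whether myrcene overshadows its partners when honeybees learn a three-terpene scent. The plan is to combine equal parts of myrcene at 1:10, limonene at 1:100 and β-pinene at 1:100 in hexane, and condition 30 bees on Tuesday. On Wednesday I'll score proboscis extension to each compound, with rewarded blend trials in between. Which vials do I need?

I need 1:1000 vials of all three, and they go first. At that level only the dominant terpene keeps up with the blend. Later, at training dilutions, they all do, so those scores would hide myrcene's advantage.

One hunch is that a strong puff sets off even a feeble memory. I'd just as soon bet on the intervening rewards teaching the minor compounds. Starting weak covers both bets.

I'll check that spare bees can learn and distinguish each at 1:1000, then open Wednesday with those vials.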